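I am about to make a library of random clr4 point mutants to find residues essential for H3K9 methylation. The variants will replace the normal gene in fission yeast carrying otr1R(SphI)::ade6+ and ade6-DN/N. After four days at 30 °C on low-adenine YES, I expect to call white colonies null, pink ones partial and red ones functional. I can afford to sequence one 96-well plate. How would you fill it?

Define the null color with a full clr4 deletion in that same ade6-DN/N strain. Expect it to be pink. Nulls are faint pink to nearly white with ade6-m210, but in your background the proposed scheme would label them partial and leave them unsequenced.

Not every lab gets the same result, so check before plating the library. Put the deletion control, your parent and a native ade6+ strain on a single plate under your planned conditions. Provided the control is clearly pinker than ade6+, collect variants of its shade. If it is not, collect all the pale ones.

Keep anything whiter in a separate set. It cannot have less methylation than a null, and it might carry another change affecting silencing or pigment production.

Restreak your picks next to the controls, then measure reporter RNA by RT-qPCR. Fill the sequencing plate with confirmed, desilenced variants that resemble clr4∆, and call a variant null once H3K9me2 ChIP, relative to act1, shows background signal at both dg and tlh.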